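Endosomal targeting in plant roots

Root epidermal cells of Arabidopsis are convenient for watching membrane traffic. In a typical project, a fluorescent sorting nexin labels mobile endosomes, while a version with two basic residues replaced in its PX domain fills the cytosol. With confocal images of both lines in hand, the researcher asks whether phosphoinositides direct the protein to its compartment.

Mutate each residue alone, and test both lipid binding and co-immunoprecipitation with that domain's candidate partners before crediting lipids. Paired substitutions can destroy two separate functions. In mammalian TKS5, R42A eliminates detectable phosphoinositide binding with little effect on MT1-MMP association or endosomal recruitment, whereas R93A eliminates these two and largely spares lipid binding. Plant domains need their own residue assignments. Seek a variant that loses only lipid binding, then compare its endosomal intensity with wild type at matched expression. Without one, report that targeting requires an intact domain and leave the lipid contribution open.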